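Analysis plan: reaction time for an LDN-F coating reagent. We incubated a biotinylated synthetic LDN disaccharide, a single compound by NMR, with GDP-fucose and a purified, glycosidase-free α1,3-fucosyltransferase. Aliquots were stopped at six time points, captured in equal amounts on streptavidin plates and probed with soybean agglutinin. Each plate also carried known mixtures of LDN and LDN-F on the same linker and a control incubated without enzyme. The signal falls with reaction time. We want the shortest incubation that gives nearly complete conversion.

Conversion will be read from the loss of lectin binding.

That reading can fail for glycoproteins fucosylated inside plants. There, some antennae may never receive GalNAc, or may lose it, and end up as fucosylated terminal GlcNAc. Soybean agglutinin binds neither that product nor LDN-F, so signal loss overstates LDN-F. Here, every acceptor molecule begins with GalNAc, and nothing in the tube can remove it. With equal capture, lost binding reflects fucosylation of LDN, and no search for products lacking GalNAc is needed.

1. Subtract the blank wells and average the replicates.
2. Confirm that the control without enzyme matches the pure LDN standard.
3. Fit signal against the LDN-F fraction of the standard mixtures, allowing for a curved response.
4. Interpolate each aliquot on that curve. Report readings indistinguishable from background as a lower bound on conversion.
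5. Plot conversion against time, and select the earliest point on the plateau near full conversion.

That incubation time will be used for the preparative batch.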